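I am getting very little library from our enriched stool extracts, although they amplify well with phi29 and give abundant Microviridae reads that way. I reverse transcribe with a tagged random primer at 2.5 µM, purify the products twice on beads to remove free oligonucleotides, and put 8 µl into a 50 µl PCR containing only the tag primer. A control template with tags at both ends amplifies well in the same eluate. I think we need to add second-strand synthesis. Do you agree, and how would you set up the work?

Yes, add a tagged second-strand step. Single-primer PCR needs a priming site at both ends, and most of your first strands carry only one tag.

That step can be unnecessary when reverse transcription goes directly into PCR. Leftover tagged random primer can plausibly provide the second tag, and Microviridae can dominate as heavily as after phi29. Your bead purifications remove that primer, so the ordinary diagnosis applies.

1. Record the primer balance. Maximum carryover equals the reverse transcription concentration multiplied by the transferred volume, divided by the PCR volume. Direct transfer would give 2.5 µM × 8/50, or 0.4 µM, which is enough to prime. After two cleanups, you should have only traces.

2. Add fresh tagged random primer to the first-strand products, heat-denature, and chill. Extend with exonuclease-deficient Klenow and nucleotides under the supplier's conditions, then purify and run your tag PCR.

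3. Try this on a few split extracts, with and without the extension, alongside a blank. The carryover explanation is untested and laboratories report mixed outcomes, so confirm that yield improves before processing everything.

4. Sequence the libraries and map reads to your assemblies plus a gut virus catalog, including RNA virus references. Summarize by family and genome type, then repeat with Microviridae and Caudoviricetes excluded.

5. Compare each library with the phi29 library from the same donor. Measure the Microviridae share without assuming it will match, because heating also opens double-stranded genomes to priming.

6. If you need true abundance, run quantitative PCR on unamplified extract or include known single- and double-stranded spike-ins. Two amplified libraries cannot settle that question merely by agreeing.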